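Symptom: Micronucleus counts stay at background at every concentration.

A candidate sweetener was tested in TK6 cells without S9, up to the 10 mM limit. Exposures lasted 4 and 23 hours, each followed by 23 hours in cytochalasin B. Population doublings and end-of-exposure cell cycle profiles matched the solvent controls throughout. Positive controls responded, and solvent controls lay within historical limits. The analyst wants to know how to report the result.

Diagnosis: The result is most likely a true negative. Flat counts deserve suspicion when a suspected weak genotoxicant holds up the cell cycle, as oestradiol does. A day of exposure can then be too brief even with recovery, perhaps because few cells divide while the substance is present. Such compounds warrant 48 hours of exposure and then about 23 hours in cytochalasin B.

Here the treated cultures doubled normally and showed no accumulation in any phase. They were passing through mitosis in the presence of the sweetener, so there is no delay for a longer exposure to make up.

Action: Evaluate the assay by the usual criteria. Confirm that enough binucleate cells were scored, that no concentration differs significantly from its control, that there is no concentration-related trend, and that the values fall within historical limits. The lack of toxicity is acceptable because testing reached the limit concentration. Report the sweetener as negative without metabolic activation under the schedules used, and assess activation separately with the normal S9 treatment.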